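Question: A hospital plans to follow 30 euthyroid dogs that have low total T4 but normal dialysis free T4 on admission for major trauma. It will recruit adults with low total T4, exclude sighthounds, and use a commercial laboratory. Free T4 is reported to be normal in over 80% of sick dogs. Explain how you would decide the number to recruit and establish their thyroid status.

Model answer: The available rate describes a whole population, but recruitment draws on only one part of it. A whole-population rate is a weighted average, so if one part scores nearly 100%, the other must lie below the average.

Here the high-scoring part is dogs with normal total T4. Dividing 30 by 0.8 and recruiting 38 could therefore leave the project well short.

Among sick euthyroid dogs with low total T4, between 41% and 97% have normal free T4, implying about 31 to 74 recruits before losses. The evidence is limited and inconsistent, for reasons not established, so the shortfall may not arise at this hospital. I would check by requesting the laboratory's figure for this subgroup, obtained with the same kit in similarly ill dogs.

If it has only pooled data, I would estimate the proportion as 1 − f/t, where f and t are the fractions with low free and low total T4. This assumes that low free T4 occurs only with low total T4 and that high results are rare. Without either, I would budget for 74 plus losses. Finally, because low admission values cannot establish hypothyroidism, I would assign thyroid status by retesting after recovery, two to four weeks after discharge.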